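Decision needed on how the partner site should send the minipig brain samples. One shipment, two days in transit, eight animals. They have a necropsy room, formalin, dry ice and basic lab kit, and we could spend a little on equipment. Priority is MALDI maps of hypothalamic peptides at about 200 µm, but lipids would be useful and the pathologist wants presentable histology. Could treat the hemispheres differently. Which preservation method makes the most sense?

I'd have them freeze one hemisphere as slabs, heat-stabilizing the hypothalamic slab first if possible, and fix the other in formalin. Unfixed tissue gives you both peptides and lipids, and the pathologist gets proper morphology. The hypothalamus straddles the midline, so the split must follow the third ventricle accurately. If the arcuate nucleus or median eminence matters most, keep the whole hypothalamus for MALDI and use post-fixed adjacent cryosections for its histology.

Freezing only pauses peptidases, so even quickly frozen brain loses labile peptides. A conductive heat stabilizer at 95 °C inactivates the enzymes permanently. It's expensive, so borrow or rent one and use the structure-preserving program. Slight flattening and small voids should be tolerable at 200 µm, but some lipids suffer, so leave the other slabs unheated. The benefit is less certain in minipigs than rodents because brain removal takes longer, so check on a spare fresh brain that heating raises intact peptides and lowers their fragments.

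Speed matters either way. Aim to heat or freeze within 15 to 20 minutes of death, sooner if possible, keeping the interval consistent and recorded. Minipig skulls are thick, so buy an oscillating saw and have them practise on a spare head.

Cut coronal slabs about 10 mm thick, or thinner to fit the stabilizer, taking the hypothalamus first, from optic chiasm to mammillary bodies. Photograph them for orientation, stabilize the hypothalamus, then freeze in isopentane cooled to about −40 °C with dry ice. Powdered dry ice also works at 200 µm, with more ice damage. Avoid OCT, which suppresses signal. Wrap in chilled, labelled foil, bag and hold at −80 °C or on replenished dry ice. Slice the other hemisphere to match and fix in ten volumes of 10% neutral buffered formalin.

Without a stabilizer, freezing still maps abundant peptides, but report fragment-to-parent ratios and don't read missing signal as absence. Fixing everything makes sense only if frozen transport is impossible, since paraffin processing removes most lipids and crosslinking hampers peptide detection.

Ship on a Monday with 15 to 20 kg of dry ice in a thick insulated box, enough to cover a delay, and check any import permits beforehand. Send the fixed tissue in a separate ambient box within the same consignment, because freezing would ruin the histology.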